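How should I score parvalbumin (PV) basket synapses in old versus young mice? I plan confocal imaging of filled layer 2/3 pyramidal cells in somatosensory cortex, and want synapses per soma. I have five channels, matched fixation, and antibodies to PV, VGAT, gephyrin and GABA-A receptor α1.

**Best answer:** Be careful which label gets a veto. Any real subgroup lacking it drops out unnoticed. Protein biochemists lose true partners by demanding that each pull down the other, possibly because some capture tags are hidden.

Give gephyrin that veto and you risk undercounting, especially small boutons. An age-related decline in scaffold could then pass for synapse loss.

Some 20–35% of verified somatic inhibitory synapses can lack detectable gephyrin. Other labs report mixed results, so check at both ages. Pick out PV/VGAT boutons with the gephyrin channel off, then require α1 between bouton and soma, validating distances with shifted-channel controls. Record gephyrin as a separate result, and inspect some negative contacts by serial electron microscopy to distinguish synapses from passing boutons.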